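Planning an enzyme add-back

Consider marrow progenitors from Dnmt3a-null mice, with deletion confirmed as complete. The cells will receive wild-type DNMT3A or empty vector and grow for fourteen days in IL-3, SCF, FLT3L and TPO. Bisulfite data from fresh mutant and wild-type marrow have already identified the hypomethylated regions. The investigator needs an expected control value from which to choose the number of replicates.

Use the fresh mutant mean. A higher expectation is needed when hypomethylated cells retain functional DNMT3A, as R878H heterozygotes do, because they partly remethylate with empty vector alone, probably through sustained DNMT3A expression in culture. These progenitors have no DNMT3A, so their controls should barely move.

With fresh mutant and wild-type means M and W, full restoration gives an effect of W − M. Decide what share of that gap you need to detect, and calculate replicates in the ordinary way. At harvest, compare the add-back with its empty-vector control as usual.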